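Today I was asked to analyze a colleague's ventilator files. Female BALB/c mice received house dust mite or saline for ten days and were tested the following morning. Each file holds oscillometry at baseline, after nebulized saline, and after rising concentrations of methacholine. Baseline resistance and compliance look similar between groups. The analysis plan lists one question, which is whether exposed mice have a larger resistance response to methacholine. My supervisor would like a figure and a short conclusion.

Similar baselines in dust mite mice make me check what is being claimed. Oscillometry misleads when the question is whether resting compliance is normal, because it may drop only about 3% while a full-range loop from degassed lungs drops about 35%. For that question, I would need the terminal loop.

Here, the sole endpoint is the resistance response to methacholine. Oscillometry during the challenge is the appropriate measurement, and full-range compliance does not measure hyperresponsiveness. I can use these files and carry out the ordinary analysis.

1. I will confirm that calibration, ventilation settings, nebulization and recording times were the same for both groups.
2. With group labels hidden, I will remove readings affected by leaks, breathing efforts or poor model fits, following our existing acceptance rules.
3. For each mouse, I will extract baseline resistance and the response at each concentration. I will use the peak valid reading unless the plan specifies another summary.
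4. I will plot resistance against concentration, showing individual animals along with group means and confidence intervals.
5. I will fit a repeated-measures model with exposure, concentration and their interaction, treating the mouse as the experimental unit. If the scatter grows with the mean, I will analyze log resistance.
6. I will report the estimated difference in response and its uncertainty, adjusting any comparisons at individual concentrations for multiple testing. I will also list exclusions and any mice that did not complete the challenge.

If resistance climbs clearly more in the exposed group, I will conclude that those mice are hyperresponsive. Otherwise, I will say that no increase was detected and give the interval. The baseline values can go in a descriptive table labeled as oscillometry. Nothing in this question calls for more animals or another maneuver, so I can start on the figure now.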